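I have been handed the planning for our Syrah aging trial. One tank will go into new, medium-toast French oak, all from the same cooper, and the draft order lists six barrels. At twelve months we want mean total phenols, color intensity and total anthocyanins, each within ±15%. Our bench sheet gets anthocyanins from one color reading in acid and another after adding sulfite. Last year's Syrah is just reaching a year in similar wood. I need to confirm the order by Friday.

Six would do if everything had a coefficient of variation (CV) near 10%, but I cannot assume one CV for all three measures. Phenols and color intensity should be near 3%, needing three or four barrels. Our anthocyanin assay subtracts scaled sulfite-resistant color from total pigment color. Once about half the pigment has polymerized, the remainder is small and magnifies changes in either reading. Its CV could be 30–50%, even with one cooper.

First, I need a CV for each measure, so I will assay last year's barrels individually. Meanwhile I will pencil in 37% for anthocyanins, a thinly supported starting value that may not suit our wine.

Second, I will separate out assay noise. With m replicates, barrel CV² = observed CV² − assay CV²/m. Assuming 16% noise and triplicates, 37% only falls to 36%, so more cuvettes cannot replace barrels.

Third, I will size for anthocyanins. For a 95% interval of ±d percent, I solve n = (t × CV/d)², with n − 1 degrees of freedom, and round up. Six barrels give ±39%, and ±15% takes about 26.

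Fourth, I should ask whether anyone wants a significance test. Detecting a 15% departure from a fixed value, at 80% power and 5% significance, takes (2.8 × 37/15)², or about 48 barrels. Comparing two treatments doubles that per treatment.

Fifth, and most urgent before Friday, I will run the same samples by HPLC or the pH-differential assay. These can give CVs of 3–10%, though the evidence is limited and the gap unexplained. If ours is 10%, about five barrels suffice and the order stands. Otherwise we buy more, accept a wider interval, or make color intensity or polymeric pigments primary if that serves our aim.

At the end, I will recalculate each CV from individual barrel means and report the intervals achieved.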